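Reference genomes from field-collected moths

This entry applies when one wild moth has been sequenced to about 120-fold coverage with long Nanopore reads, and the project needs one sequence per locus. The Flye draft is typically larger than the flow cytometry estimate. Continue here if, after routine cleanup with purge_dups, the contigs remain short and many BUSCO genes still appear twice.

Divergent alleles fork the assembly graph and break contigs. Deleting redundant contigs (haplotigs) leaves those breaks, so remove their reads and rebuild.

1. Record size, N50, and BUSCO completeness and duplication, as a baseline.
2. Flag haplotigs with purge_dups. Reset its cutoffs from the histogram each round, because filtered regions drop to half depth.
3. Align the current reads with LAST and last-split to the entire assembly, haplotigs included, so both alleles compete.
4. Discard reads placed on haplotigs. Keep all others, since even unaligned reads may hold missing sequence.
5. Run Flye from scratch, because the graph now has fewer forks.
6. Repeat until no haplotigs are flagged, saving each assembly, as an earlier one may be best.
7. Choose the best balance of contiguity and low duplication, rejecting rounds that lose appreciable completeness. Polish it.
8. Map the unfiltered reads, expecting mostly full depth outside hemizygous or very divergent regions.

The product is a haplotype mosaic. Support comes from only a few tunicate assemblies, so confirm that yours beats the once-purged draft.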